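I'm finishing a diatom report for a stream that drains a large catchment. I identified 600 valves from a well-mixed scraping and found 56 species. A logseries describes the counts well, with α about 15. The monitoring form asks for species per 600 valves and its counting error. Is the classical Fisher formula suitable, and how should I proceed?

Yes, it is suitable. Fisher's variance understates the error when attached to a total extrapolated far beyond the sample, such as richness for a whole catchment. Your form asks for species per 600 valves, which is exactly what you counted, so that problem does not arise.

Put n = 600 and α = 15 into Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)². The variance is about 9.9. Enter 56 species with a standard error of 3.1, describing it as the chance variation between equal counts from that scraping.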